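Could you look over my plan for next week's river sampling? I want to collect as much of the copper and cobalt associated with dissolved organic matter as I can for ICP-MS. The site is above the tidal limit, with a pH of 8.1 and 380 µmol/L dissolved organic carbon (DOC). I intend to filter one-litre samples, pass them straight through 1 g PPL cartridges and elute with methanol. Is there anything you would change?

Yes, bring each filtrate to a measured pH of 2 with trace-metal-grade HCl before loading. At pH 8.1, most organic ligands are charged and run through the cartridge, taking their metals along. Acid dissociates some complexes, but it retains about four times as much carbon.

The change in metal yield is the change in carbon yield multiplied by the change in metal per carbon. Expect roughly 4 × 0.5, or double, for copper and 4 × 1, or quadruple, for cobalt.

Save filtrate for DOC and total dissolved metals first. Condition with methanol and then 0.01 M HCl, load slowly, rinse with two cartridge volumes of that acid, and dry under nitrogen. Elute with at least 5 mL methanol and weigh the eluate. Evaporate a portion completely, redissolve it in 1 M nitric acid with a rhodium internal standard, and sonicate for 10–15 minutes.

Gains may vary between rivers, so compare blank-corrected replicates at both pH values once. Report metal extractable by PPL at pH 2, since native complexes may have changed.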